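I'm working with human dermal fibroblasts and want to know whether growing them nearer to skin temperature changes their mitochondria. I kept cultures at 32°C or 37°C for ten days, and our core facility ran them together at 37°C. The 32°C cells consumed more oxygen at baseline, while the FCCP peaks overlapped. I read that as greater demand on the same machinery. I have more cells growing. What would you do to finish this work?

Traces like yours can arise when capacity is truly unchanged, or when warming for the assay hides an increase. Mouse adipocytes adapted to 31°C show elevated basal respiration at either temperature, yet their higher maximum at 31°C can disappear at 37°C. Warming apparently brings them near their limit while also accelerating controls. The evidence is from one laboratory and does not cover fibroblasts or 32°C, so test it as follows.

1. Set up four conditions, with both cultures measured side by side at 32°C and both at 37°C. This matters most, because further runs at 37°C cannot separate the two explanations.
2. Grow the groups on cut plate halves in their respective incubators, and reunite the halves for measurement. Normalize to DNA, because cell numbers will diverge. Replating onto adhesive-coated wells gives better control of numbers but may alter the cells' state.
3. Hold each plate without CO2 for about 90 minutes at the temperature of its run.
4. Record initial respiration, add FCCP, and finish with rotenone/antimycin. Begin with 1 µM FCCP and titrate it separately in every condition.
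5. Subtract each well's final rate from its initial and peak rates to get basal and maximal respiration, since background may differ between groups. Maximal minus basal gives spare capacity.
6. Compare cultures at the same assay temperature, and test the interaction of culture and assay temperature for each of the three measures. Suspect masking if basal divided by maximal nears one in the warmed cells. A higher maximum at 32°C that diminishes at 37°C supports it.
7. Seek independent confirmation from the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration in isolated mitochondria, and respiratory complex subunit levels.

For now, write that basal respiration increased and that maxima were similar when assayed at 37°C, a condition that might conceal a gain. Hold any claim about capacity or reserve until you have measured both groups at 32°C.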